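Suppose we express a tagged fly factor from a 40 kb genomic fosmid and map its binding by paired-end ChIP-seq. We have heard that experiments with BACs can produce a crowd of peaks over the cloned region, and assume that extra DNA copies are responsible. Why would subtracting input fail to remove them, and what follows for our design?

With BAC-expressed Atf3 in adult male flies, about a quarter of calls occupy the cloned interval after subtraction of input and a BAC-free control. Copy number is a likely explanation, though unconfirmed.

Insert reads, from a fosmid or a BAC, align to the native locus. Let a window ordinarily yield ChIP signal S and input I. Multiplying its copies by c gives cS − cI = c(S − I), so a slight difference grows. A control without the transgene lacks that multiplication.

Division gives cS/cI = S/I, which makes comparing each genotype's ChIP/input ratio the first diagnostic to try. However, if transgene chromatin is recovered more efficiently, only the numerator gains, and the excess survives division.

Either mechanism would act within the cloned region, so count there. Spreading N peaks over G mappable bases predicts N × L/G in a clone of length L. Compare your fosmid's count with that and with adjacent 40 kb windows. If it is unremarkable, retain the peaks and flag the interval. If it is excessive, withhold them and readmit only those with additional evidence, such as a motif derived from outside peaks.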